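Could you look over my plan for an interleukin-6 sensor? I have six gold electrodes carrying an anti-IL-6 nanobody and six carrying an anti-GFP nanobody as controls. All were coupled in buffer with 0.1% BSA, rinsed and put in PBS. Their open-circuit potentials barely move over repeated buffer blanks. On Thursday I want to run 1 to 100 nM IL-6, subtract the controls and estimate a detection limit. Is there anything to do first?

Each reading reflects everything that changes the electrode's interface, including encounters with proteins that later wash off. These can raise a BSA-blocked control's potential, which buffer blanks cannot reveal. Subtraction then inflates a downward response or masks an upward one, and binding may give only about ten millivolts.

On Wednesday, move all sensing and control electrodes into **10 nM lysozyme in 1× PBS, overnight at 4 °C**. Keep extra controls in plain PBS for comparison.

On Thursday, rinse with 1× PBS, incubate in blank sample buffer for 15 minutes at room temperature, then rinse and take baselines in 0.001× PBS. Give each sample 15 minutes at physiological ionic strength, rinsing and reading identically.

The evidence for this treatment is narrow, so plot every electrode before subtracting. Treated controls should remain within blank scatter across your IL-6 range and in analyte-free matrix. Sensing electrodes should still respond to IL-6 and ignore unrelated proteins. Place your threshold three standard deviations beyond the mean of protein-exposed controls, in the binding direction.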